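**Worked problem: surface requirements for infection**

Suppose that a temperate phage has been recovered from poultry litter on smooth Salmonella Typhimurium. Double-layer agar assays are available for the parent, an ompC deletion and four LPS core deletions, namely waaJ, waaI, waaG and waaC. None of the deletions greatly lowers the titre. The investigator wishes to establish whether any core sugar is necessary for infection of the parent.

It is tempting to dismiss both the core and OmpC. However, a phage might use a core sugar on smooth cells and switch to OmpC once O-antigen is gone. Since all four core deletions remove O-antigen, every strain listed would still offer one working route. The frequency of such behaviour is unknown.

The informative addition is ΔwaaB, which lacks the branch galactose, Gal II, yet remains smooth. Verify a wild-type ladder on a silver-stained gel, and prepare a complemented derivative and a ΔwaaL rough control.

Calculate efficiency of plating as mutant titre divided by reference titre, using the parent for smooth strains and ΔwaaL for truncations. Determine adsorption throughout, even on fully sensitive hosts, by subtracting from one the ratio of supernatant titre to cell-free titre. Poor adsorption with normal plaquing suggests that the core assists attachment to rough cells without being essential there.

If ΔwaaB resists the phage and complementation restores infection, the parent's route requires Gal II. If it stays sensitive, main-chain requirements remain undecided. Finally, delete ompC in rough backgrounds to test for the second route.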